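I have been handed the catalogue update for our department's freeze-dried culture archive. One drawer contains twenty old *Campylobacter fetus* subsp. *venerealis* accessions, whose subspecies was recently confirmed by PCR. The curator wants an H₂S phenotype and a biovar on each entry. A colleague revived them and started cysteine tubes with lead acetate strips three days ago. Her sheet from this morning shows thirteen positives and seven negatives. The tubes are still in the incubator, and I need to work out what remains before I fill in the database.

A strip that is blank at 72 hours can belong to either a non-producer or a slow producer. Roughly a fifth of intermedius cultures lag like this, so entering those seven as biovar venerealis could leave wrong names in the catalogue for years.

I'll leave their fields open and look again on the fifth day, which should pick up most of the slow ones. Whatever darkens goes in as intermedius. For the rest, I'll let L-cysteine transporter PCR decide, entering venerealis for 310 bp and intermedius for 714 bp, with the strip result alongside.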